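A weakly held marker records a location only until something moves it. To learn which leaf cell an aphid is feeding from, researchers freeze it in place. Liquid nitrogen poured directly onto the insect tends to dislodge it, mouthparts and all, so the step meant to capture the position destroys the evidence.

**Worked case**

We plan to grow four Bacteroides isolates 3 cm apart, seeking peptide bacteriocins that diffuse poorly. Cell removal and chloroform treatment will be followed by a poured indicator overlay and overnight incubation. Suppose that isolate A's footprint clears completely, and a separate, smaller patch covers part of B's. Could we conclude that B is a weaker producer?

This inference also relies on a position surviving a pour, although moving liquid can carry off whatever is poorly attached. Surface peptide is the marker, and molten agar the stream. Unlike a lost aphid, relocated peptide leaves a convincing signal, so B could be credited with A's product.

We could not draw that conclusion. Such peptides can produce detached inhibition well beyond their range of diffusion, probably because the overlay transports them, and no safe spacing is known. Record B as unresolved and, since the patch's source is unclear, retest all four on separate plates with a producer-free control. Call B active only if it repeatedly inhibits alone. To call it weaker, compare serial dilutions of the peptides on an already solid overlay.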